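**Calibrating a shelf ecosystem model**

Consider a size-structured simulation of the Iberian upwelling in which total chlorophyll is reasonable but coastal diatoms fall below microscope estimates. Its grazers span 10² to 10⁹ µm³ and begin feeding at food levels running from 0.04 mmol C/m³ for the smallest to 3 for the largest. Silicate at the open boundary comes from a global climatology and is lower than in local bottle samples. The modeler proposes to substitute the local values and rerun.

A diatom shortage alongside plausible chlorophyll can arise when all grazers share one low-prey refuge, which tends to favor tiny cells. That case calls for thresholds that increase with grazer volume. Here they already do, at approximately 0.012·V^0.27 mmol C/m³ for V in µm³, so that cause is absent.

The ordinary correction is therefore appropriate. Leave grazing unchanged, replace the boundary silicate with the measured profiles, and run until the seasonal cycle settles. Then compare shelf silicate with the bottle samples and diatom biomass with the microscope estimates.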